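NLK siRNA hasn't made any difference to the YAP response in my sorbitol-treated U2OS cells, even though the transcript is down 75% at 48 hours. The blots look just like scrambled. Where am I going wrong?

You may not be doing anything wrong, but my first suspect is leftover NLK protein. A 75% drop in transcript can leave plenty of active kinase. Try two independent siRNAs at 10 to 25 nM, wait 72 to 96 hours, and confirm the loss by blot. Seed so that both groups reach the same moderate confluence at treatment.

The next possibility is the readout. NLK phosphorylates YAP at Ser128, whereas the usual phospho-YAP antibody detects Ser127, a LATS site. Sorbitol at 0.2 M and above also activates LATS, so that response can persist without NLK. Use a phospho-Ser128 antibody if you can get one, or stain for localization, where you'd expect knockdown to reduce early nuclear entry. A Phos-tag shift alone won't distinguish the sites.

Check your dose as well. Around 0.1 M, sorbitol can instead lower Ser127 phosphorylation through the kinase OXSR1, apparently without NLK. This may not hold in U2OS, so if your phospho-YAP falls at a mild dose, test whether OXSR1 knockdown prevents it.

Timing matters too, because the NLK effect is early and transient. Compare 0, 15, 30, 60 and 120 minutes at 0.1, 0.2 and 0.4 M sorbitol, fixing or lysing without an isotonic wash. Doing this at 72 hours, with an NLK blot and parallel coverslips, tests all four explanations together.

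If protein persists, switch to a CRISPR knockout pool. If it's gone and YAP still responds normally, NLK may be dispensable in your U2OS cells. Running HEK293 cells alongside, where NLK drives early nuclear entry at the higher doses, would help show whether the difference is the cell line.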